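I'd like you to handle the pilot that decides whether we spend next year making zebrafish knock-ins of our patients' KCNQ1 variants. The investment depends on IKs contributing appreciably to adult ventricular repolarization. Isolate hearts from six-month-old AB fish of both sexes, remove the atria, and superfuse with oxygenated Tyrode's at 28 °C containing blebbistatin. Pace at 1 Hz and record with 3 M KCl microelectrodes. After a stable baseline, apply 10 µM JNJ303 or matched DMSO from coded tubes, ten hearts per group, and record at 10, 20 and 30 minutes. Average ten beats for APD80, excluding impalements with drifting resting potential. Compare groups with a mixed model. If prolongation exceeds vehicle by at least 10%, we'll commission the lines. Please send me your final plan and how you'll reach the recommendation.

Because a negative result would cancel a year's work, I want to know whether this preparation could hide a real KCNQ1 contribution. Blebbistatin can precipitate and is light sensitive, but both groups receive it, and suppressing contraction makes stable impalements possible. Potassium leakage from fine microelectrodes should be minor, and the drift exclusion helps. Matched DMSO and serial recordings cover solvent effects and rundown.

JNJ303 concerns me more. Its potent block depends on the KCNE1 accessory subunit being assembled with KCNQ1, and it does little to KCNQ1 alone. It therefore reports on subunit composition as well as on the channel's contribution. Zebrafish ventricle may contain relatively little Kcne1, and I cannot assume that the fish complex retains the mammalian drug pocket. Unchanged APD80 could thus mean that Kcnq1 carries useful current which this drug misses. Using 10 µM does not resolve that, and could add off-target prolongation through IKr, the dominant repolarizing current.

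Pacing also shapes the answer. An adult heart at 28 °C normally beats at roughly 2 Hz, and isolation removes its sympathetic drive. Slow pacing without adrenergic stimulation could understate the current. However, your criterion concerns an appreciable contribution, and a sizeable basal effect would make the most useful knock-in phenotype. I would keep 1 Hz and limit the conclusion to those conditions.

My final plan has one change: validate the blocker before using hearts. I would test JNJ303 and a pore blocker less dependent on KCNE1, such as HMR 1556, on expressed zebrafish Kcnq1 with and without Kcne1, checking that zebrafish Erg is spared. I would then run your design with a compound that blocks both forms selectively. I would recommend commissioning if prolongation exceeds vehicle by at least 10%, and advise against it if the confidence interval excludes that much. Otherwise, or without a validated blocker, the pilot is inconclusive. I am fairly confident that JNJ303 alone risks a misleading negative.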